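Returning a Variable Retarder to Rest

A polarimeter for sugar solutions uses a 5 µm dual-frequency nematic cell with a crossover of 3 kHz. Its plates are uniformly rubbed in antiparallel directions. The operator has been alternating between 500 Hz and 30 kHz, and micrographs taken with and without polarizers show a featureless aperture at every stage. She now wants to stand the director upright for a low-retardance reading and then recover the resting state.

Apply 500 Hz directly, take the reading, and switch off. The dielectric anisotropy is positive at this frequency, so the field raises the director, and the rubbed surfaces restore it afterward.

Direct drive becomes unreliable when a patterned cell holds a metastable disclination grid, which can partly return once the field is removed. Such a grid should first be disrupted by sweeping down through the crossover. This retarder has uniform anchoring and stays featureless throughout switching. It contains no network that could return, so ordinary drive is sufficient.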